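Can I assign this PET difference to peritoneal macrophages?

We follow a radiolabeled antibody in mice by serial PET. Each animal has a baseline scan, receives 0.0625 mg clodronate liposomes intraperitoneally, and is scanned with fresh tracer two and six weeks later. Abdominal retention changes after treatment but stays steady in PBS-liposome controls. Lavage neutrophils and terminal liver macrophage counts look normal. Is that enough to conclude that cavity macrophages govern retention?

No. The liposomes travel through lymph to the bloodstream, and your dose is enough to eliminate most Kupffer cells by the next day. Monocyte-derived cells restore the count, so your later scans probably involve a different liver population as well as an altered cavity. Quiet neutrophils tell you nothing about that spread. I would repeat the experiment this way.

1. Keep the dose, since it limits inflammation. For each adult, bring 12.5 µl of 5 mg/ml stock to 250 µl with PBS. It is not established that going lower would protect the liver.

2. Add treated and control animals for lavage, liver and omentum collection at 24 hours, at the first post-treatment scan and at the last. The earliest collection matters most because it precedes repopulation.

3. Identify Kupffer cells as F4/80-high, CD11b-intermediate cells. Leave TIM4 out of the parent gate, or you will discard the newcomers, which start out negative. Report absolute numbers alongside the percentage expressing TIM4. A recovered number with a depressed percentage means replacement. CLEC4F will not settle this, as recruits acquire it.

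4. Divide omental macrophages by CD102 before assessing TIM4. Most TIM4-positive cells normally belong to the CD102-positive subset, so pooling can mislead.

5. For the six-week point, establish origin with fate mapping or shielded bone marrow chimeras. Recruits can gradually turn on TIM4, causing you to underestimate turnover.

6. Test whether cavity cells restore the PET signal. Transfer 100,000–200,000 purified cavity macrophages from congenic donors eight days after depletion, and check their destination, because they can also colonize the omentum.

Without that independent test, your conclusion should refer to macrophage loss in several tissues. The supporting evidence is narrow in strain and supplier, and indirect for the omentum, so use your own samples to establish how far depletion extends.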